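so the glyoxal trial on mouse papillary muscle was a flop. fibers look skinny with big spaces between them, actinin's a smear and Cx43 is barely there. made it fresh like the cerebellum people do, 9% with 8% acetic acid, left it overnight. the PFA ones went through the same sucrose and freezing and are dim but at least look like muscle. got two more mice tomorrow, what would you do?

I'd drop the acetic acid and use 3% glyoxal. The 9%/8% mix suits brain, but in heart it shrinks fibers and wrecks sarcomere staining, and even a little acetic acid can dim disc proteins. Plain glyoxal usually beats overnight PFA for Cx43, probably because lighter crosslinking leaves epitopes accessible.

Rinse the muscles in buffer with 30 mM BDM or high potassium to relax them, and pin them at resting length. Each left ventricle gives you two papillary muscles, so split each pair:

- Fix one overnight at 4 °C in 3.75 mL of 40% glyoxal plus 46.25 mL PBS, with no acid or ethanol. Record the pH, since it may matter.
- Fix the other in fresh 2% PFA for 30 to 60 minutes on ice. If your previous fixation ran for hours, shortening it may be all you need.

Wash well, then do your usual sucrose and freezing. Permeabilize sections for an hour in PBS with 0.5% Triton and 0.2% Tween-20. Glyoxal doesn't help every antibody, so compare fiber spacing, actinin stripes and Cx43 side by side.

As a fallback, freeze spare ventricle unfixed in OCT using chilled isopentane. Cut at 8 to 10 µm and fix sections in cold acetone or 2% PFA for 10 minutes. Actinin and Cx43 usually stain well this way, though morphology can be a little rougher.

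Meanwhile, try citrate retrieval at pH 6 for 10 to 15 minutes at 95 °C on your existing PFA sections, beside an untreated one. If they brighten, masking was the problem. If everything stays dim, including the fresh-frozen tissue, titrate the primaries and replace the secondaries.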